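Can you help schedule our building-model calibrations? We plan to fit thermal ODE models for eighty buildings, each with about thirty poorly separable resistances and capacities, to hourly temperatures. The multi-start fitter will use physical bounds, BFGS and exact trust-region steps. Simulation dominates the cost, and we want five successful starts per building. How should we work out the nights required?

Before timing anything, notice that each step is tailored as closely as possible to guessed curvature. Close tailoring to a guess can reproduce its faults, so extra care may buy less progress. Your guess is the BFGS matrix, and if it diverts runs, you'll book extra nights for wasted simulations.

Biochemical ODE fits can achieve fewer successes per gradient evaluation with exact steps than with steps in the gradient–Newton plane, probably for that reason. Labs don't all agree, and buildings may behave differently.

Spend the first night testing both solvers on three representative buildings from matching starts. Score a success for each run within two negative log-likelihood units of that building's best pooled fit. Examine successes as well as successes per gradient evaluation, and take the plane unless exact steps are clearly ahead. Then multiply the chosen solver's core-hours per success by 400, divide by your nightly core-hours, and allow extra for difficult buildings.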